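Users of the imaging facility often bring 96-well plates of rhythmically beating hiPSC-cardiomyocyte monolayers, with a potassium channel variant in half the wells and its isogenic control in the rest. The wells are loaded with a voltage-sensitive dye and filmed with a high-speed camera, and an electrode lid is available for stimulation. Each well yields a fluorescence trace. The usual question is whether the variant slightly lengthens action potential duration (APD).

Most people first drive the whole plate fast enough to outrun its quickest well. That standardises rate, but it can make different lines look alike. Follow this order instead.

1. Film 1–2 minutes of unstimulated activity, keeping illumination low. Imposed beats can obscure an APD difference, probably because they begin before the lines separate in late-diastolic voltage.
2. Stimulate at 1 Hz, or the slowest rate controlling both lines, for about a minute. Go lower where possible. From roughly 1.5 Hz, long-APD wells may stop following, so tabulate capture by genotype.
3. Average ten or more stable beats per condition. Treat spontaneous and paced APD90 as equal, prespecified endpoints with a two-test correction, because either may carry the effect.
4. Inspect cycle lengths. Slow beating itself lengthens APD, so if the longer-APD line is slower, compare wells with similar rates.
5. Examine diastolic drift and upstroke rise time, then measure take-off potential and upstroke velocity with an electrode in sister cultures. Uncalibrated dye gives no absolute voltage, and the diastolic explanation remains an inference that needs checking in your lines.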